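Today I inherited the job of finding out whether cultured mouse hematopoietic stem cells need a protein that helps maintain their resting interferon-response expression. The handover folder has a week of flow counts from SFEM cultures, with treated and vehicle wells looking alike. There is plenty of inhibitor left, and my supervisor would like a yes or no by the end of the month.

I am tempted to add more drug, but that could give another misleading negative. SFEM contains albumin and favors differentiation and inflammatory cytokines, which might stand in for the signal I am blocking. I need a quieter culture before answering no.

I will split each marrow preparation between SFEM and albumin-free polyvinyl alcohol medium, each with and without inhibitor, then compare treated-to-vehicle ratios of absolute stem cell numbers on day 7. A loss confined to polyvinyl alcohol would show that the answer depends on the medium, though I still would not know why.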